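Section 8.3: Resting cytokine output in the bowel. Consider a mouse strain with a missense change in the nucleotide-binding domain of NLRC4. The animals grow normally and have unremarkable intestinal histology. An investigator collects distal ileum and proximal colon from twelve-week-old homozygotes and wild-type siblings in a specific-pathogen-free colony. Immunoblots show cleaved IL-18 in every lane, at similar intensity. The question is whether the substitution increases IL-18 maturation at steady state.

The cleaved band in the wild-type lanes largely reflects stimulation by the microbiota. Against this background, a slightly overactive inflammasome may add nothing visible, even in perfectly matched siblings. The informative comparison is made in germ-free animals, in which normal IL-18 becomes scarce but mutation-driven IL-18 can continue to appear.

Heterozygous embryos are transferred to germ-free foster mothers, and the progeny are intercrossed in isolators, with sterility confirmed by culture and 16S PCR. Homozygous and wild-type offspring are harvested alongside colonized counterparts of the same age and sex. Whole segments are flushed, weighed, snap-frozen and assayed together.

For each segment, let D be mean mutant IL-18 minus mean wild-type IL-18, per milligram of tissue. Masking is estimated by D(germ-free) − D(colonized), the interaction term in a two-factor model. Blots must also show more of the 18 kDa product, as distinct from the 24 kDa precursor.

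Masking is a likely explanation with a small evidence base. The colonized groups are therefore essential: they show whether wild-type IL-18 fell as expected, and they preserve any phenotype that depends on microbial ligands.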